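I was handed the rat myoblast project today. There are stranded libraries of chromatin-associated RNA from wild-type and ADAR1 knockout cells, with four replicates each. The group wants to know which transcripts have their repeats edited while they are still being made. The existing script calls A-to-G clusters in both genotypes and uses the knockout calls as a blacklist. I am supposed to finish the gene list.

What would that blacklist contain? Chromatin RNA is full of introns, where ADAR2 can edit broadly without ADAR1. I could be blacklisting many of the very genes we want. Published experience is mixed, so I should check first. I will call clusters in the knockout alone and see whether A-to-G exceeds the C-to-T and G-to-A controls.

What I really need is a line lacking both ADAR1 and ADAR2, so I will request one. Then I can fix regions from pooled wild type, merging same-type mismatches within 100 nucleotides and requiring five sites, and recount E = G/(A+G) everywhere. I will keep a cluster if E(double) is at most 15% of E(wild type), reject it if the level is about the same, and flag anything between as ambiguous. Thinly covered regions get no verdict. The single knockout will only tell me how much each cluster needs ADAR1.

Meanwhile, I can report reproducibly reduced clusters as ADAR1-dependent. Persistent ones stay unresolved unless I find a genomic variant or misalignment behind them.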